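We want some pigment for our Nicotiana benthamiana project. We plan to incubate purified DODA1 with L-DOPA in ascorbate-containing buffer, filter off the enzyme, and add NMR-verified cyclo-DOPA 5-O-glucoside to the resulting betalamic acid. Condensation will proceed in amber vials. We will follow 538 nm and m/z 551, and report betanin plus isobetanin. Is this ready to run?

Bleaching by light would be most people's concern, and your amber vials cover that.

I paused instead over naming a product from signals that its relatives also give. Such overlap hides things, as when histone H1, barely clipped by a protease, runs with the intact protein and is scored as uncut. But the hidden relative needs a way to form. Leaves given just CYP76AD1 and DODA1 seem to provide one: a host enzyme probably glucosylates betanidin at position 6, yielding gomphrenin I, which passes for betanin by mass and colour.

Your vials contain no leaf enzymes, and the glucose arrives already fixed at position 5. Condensation doesn't move it, so there is no route to gomphrenin I. Run the reaction as written, and report the product as betanin plus isobetanin.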